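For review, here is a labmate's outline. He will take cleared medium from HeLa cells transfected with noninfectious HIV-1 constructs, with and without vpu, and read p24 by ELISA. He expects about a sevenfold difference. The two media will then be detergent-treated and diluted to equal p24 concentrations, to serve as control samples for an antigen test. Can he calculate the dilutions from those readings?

Yes, calculate each dilution directly from the cleared-medium reading, dividing the measured concentration by the target. Trouble arises when such readings are presented as particle ratios, since HeLa pellets can show a much larger Vpu effect than the medium does. That outcome differs between labs, and anyone making a particle claim should check it by assaying input, pellet and remainder. These controls, however, need a known total of antigen, and free p24 counts toward that just as particle p24 does. Go ahead with the outline as written.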